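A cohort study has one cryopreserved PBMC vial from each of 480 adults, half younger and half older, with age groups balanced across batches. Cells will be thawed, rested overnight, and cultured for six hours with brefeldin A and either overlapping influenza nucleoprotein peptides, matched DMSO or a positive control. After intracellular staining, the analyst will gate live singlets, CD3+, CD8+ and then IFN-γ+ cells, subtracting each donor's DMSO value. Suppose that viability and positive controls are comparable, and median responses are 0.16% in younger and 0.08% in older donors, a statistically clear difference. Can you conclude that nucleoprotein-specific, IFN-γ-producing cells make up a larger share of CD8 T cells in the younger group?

Let us start with whether we can measure frequencies this small. If a well yields around 50,000 CD8 T cells, the medians correspond to 80 and 40 events. Older donors may yield fewer cells, but that mainly adds noise, and we have 240 donors per group. Each donor's DMSO subtraction handles differences in spontaneous IFN-γ production.

To be misled, we would need something that selectively hides about half the older group's responders. Batch effects are balanced by design. Poorer survival through thawing and resting is conceivable, but comparable viability and positive controls argue against a handling effect of that size.

Gating offers a more specific route, because activated T cells downregulate CD3 and CD8 and could slip outside our gates. After six hours with peptide, though, responders generally become dimmer while remaining positive, and ordinary gating accommodates them. The loss would also have to be much greater in older donors, which we have no good reason to expect. Overlapping peptides reduce dependence on antigen processing and on any single HLA allele, while chance HLA imbalance should be small in groups this large. Brefeldin A limits the cytokine secretion that might recruit bystanders.

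Finally, we look at the denominator. Expanded clones against cytomegalovirus could dilute influenza-specific cells in older people, and some specific cells might not make IFN-γ. Those possibilities would matter for claims about absolute numbers, all nucleoprotein-specific cells or ageing as the cause. Our claim concerns only the share of CD8 T cells producing IFN-γ in response to nucleoprotein, which is what we measured.

An artefact large enough to explain the twofold difference is unlikely, so we can conclude that these cells make up a larger share of circulating CD8 T cells in the younger group.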